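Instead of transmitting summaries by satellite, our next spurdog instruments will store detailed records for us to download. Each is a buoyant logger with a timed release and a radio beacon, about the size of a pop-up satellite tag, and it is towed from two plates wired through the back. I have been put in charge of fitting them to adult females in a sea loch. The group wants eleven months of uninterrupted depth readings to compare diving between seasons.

These records accumulate only while a shark tows the logger, so every day of data is another day of drag on the wires. That is much the same load as a satellite tag applies. If I put both wires in the thin muscle towards the back of the first dorsal fin, they may migrate out in six or seven months, and I would lose the remaining seasons. The forward wire needs to sit in the cartilage at the foot of the fin spine.

Before sailing, I will open a carcass as large as our females to see where that cartilage lies and how far below it the backbone runs. Nobody has fixed an exact insertion depth. For each fish I will pack two plastic plates of about 45 × 10 × 2 mm, silicone backing 3 mm thick, 0.8 mm stainless steel wire and 1 mm braided nylon for the harness.

On deck, my landmark is the spine on the first dorsal fin's leading edge. The padded plates go below the fin on opposite sides, with their forward holes over the spine's base. I will send a hollow needle straight across through the cartilage where the spine begins, feeling for the extra resistance and keeping off both the hard spine and the backbone. A second needle follows a parallel path through muscle, one hole spacing further back. Then I will feed the wires through, fasten the plates and tie a loop just long enough to keep the logger off the fin, since spare line invites entanglement.

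I cannot promise retention. The support is slim, comes from satellite tags on pregnant females, and does not cover smaller sharks or periods over a year. I will log why each short record ended and look for displaced wires on any shark caught again. If a logger comes up early with the whole mount attached, I will suspect that it pulled through the tissue.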